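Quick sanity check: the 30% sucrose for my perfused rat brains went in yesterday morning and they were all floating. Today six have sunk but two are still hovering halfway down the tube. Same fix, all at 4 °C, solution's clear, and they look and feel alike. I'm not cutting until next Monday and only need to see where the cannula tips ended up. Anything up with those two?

No, those two sound fine. Rat brains commonly take two or three days to sink in 30% sucrose, and small differences in size or fixation easily shift that by a day. Hovering halfway means they're nearly there.

Leave all eight at 4 °C and give the tubes a gentle swirl, since water leaving the tissue can form a lighter layer on top. If the two haven't dropped in another couple of days, swap in fresh 30% sucrose, about 30 to 40 ml per brain. The six that have sunk can stay put until Monday, and you should be fine to cut the whole lot for cannula placements as planned.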